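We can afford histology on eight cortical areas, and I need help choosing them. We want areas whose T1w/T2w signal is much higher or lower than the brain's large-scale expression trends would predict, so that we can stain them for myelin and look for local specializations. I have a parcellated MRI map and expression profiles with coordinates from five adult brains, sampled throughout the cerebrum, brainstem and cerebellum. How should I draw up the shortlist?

You will be ranking residuals, so the shortlist depends on how well you estimate the trends. Gradients learned from cortex alone may miss part of a brain-wide axis, making an ordinary area look exceptional. Noncortical samples help anchor such axes because their expression differs strongly with location.

1. Retain all structures, and adjust for donor across them jointly to preserve their contrasts.
2. Fit partial least squares with centered expression predicting standardized (|x|, y, z). Let cross-validation set the number of components, usually about three.
3. Calculate expression scores for every sample. At this point, select cortex, interpolate its scores onto the surface, and average within your MRI parcels.
4. Regress T1w/T2w on all the scores together, checking the fit against spun maps and plain coordinates.
5. Rank parcels by observed minus predicted signal. Take four from each extreme, favoring those that stay extreme when each donor is omitted.

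Before ordering tissue, rerun with cortex-only gradients, bootstrap the R² difference, and see which candidates change. The benefit of whole-brain fitting is documented in just one atlas.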